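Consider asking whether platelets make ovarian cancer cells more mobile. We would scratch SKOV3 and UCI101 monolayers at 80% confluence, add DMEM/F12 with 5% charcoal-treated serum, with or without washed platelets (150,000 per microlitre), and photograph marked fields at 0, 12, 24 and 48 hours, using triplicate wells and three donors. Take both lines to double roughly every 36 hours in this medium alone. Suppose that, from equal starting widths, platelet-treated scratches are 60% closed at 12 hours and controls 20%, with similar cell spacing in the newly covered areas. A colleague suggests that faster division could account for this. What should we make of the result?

The obvious reading is that platelets make the cells move faster. Could they instead be filling the gap by speeding up division? With a 36-hour doubling time, we expect cell numbers to rise by roughly 26% in 12 hours. Even if platelets halved that doubling time, we would have only about a quarter more cells than in controls, yet we see three times the area covered at similar spacing. Tripling the cells in the gap through extra division would require a doubling time of roughly six hours, which is implausible for these lines. Proliferation may contribute by 48 hours, but at 12 hours we can conclude that platelets increase migration.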